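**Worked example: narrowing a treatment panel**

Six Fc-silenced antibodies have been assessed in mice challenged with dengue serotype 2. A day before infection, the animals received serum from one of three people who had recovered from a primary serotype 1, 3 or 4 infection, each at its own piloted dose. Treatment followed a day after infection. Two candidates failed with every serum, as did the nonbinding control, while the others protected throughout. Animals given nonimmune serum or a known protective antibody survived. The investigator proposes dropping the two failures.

The two candidates can be dropped. Failure in a passive-transfer model can mislead when disease has been enhanced only with mouse immune serum or a fusion-loop monoclonal. The treatment then competes against antibodies unlike the mixture in patients, and a useful candidate may lose. Here the sera came from people with primary infections of other serotypes, so the candidates have already faced the relevant competition.

Proceed with the ordinary analysis. Plot survival separately for each donor, and compare every candidate with the nonbinding control given the same serum. The controls support a direct reading, because survival with nonimmune serum shows that the challenge alone was sublethal, and survival with the protective antibody shows that rescue was possible. Agreement among donors makes one unusual serum an unlikely explanation. A strong neutralization titer would not overturn these failures, and no further experiment is needed before removing them.

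Advance the remaining four and record the serum doses and group sizes. Describe them as protective in passive transfer, since this model resembles infant disease and has not been validated against patient outcomes.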